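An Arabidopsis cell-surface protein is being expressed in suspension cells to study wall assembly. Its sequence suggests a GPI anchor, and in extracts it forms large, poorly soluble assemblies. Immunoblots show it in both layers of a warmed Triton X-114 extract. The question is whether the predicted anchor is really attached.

Denature in 3 M guanidine before separating, and remove the guanidine before digesting. Partitioning depends on exposed lipid, which aggregates probably bury, so native aqueous signal can include anchored protein. Unfolding sends that protein into detergent, but even dilution to 0.5 M guanidine can leave the phospholipase PIPLC inactive. Separation at that point concentrates anchored protein while guanidine remains distributed throughout. Keeping the 50 µL detergent phase and adding 550 µL buffer therefore gives 0.5 × 50/600 ≈ 0.04 M. Now test for PIPLC-dependent loss from detergent, checking these provisional conditions with a known cleavable plant protein.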